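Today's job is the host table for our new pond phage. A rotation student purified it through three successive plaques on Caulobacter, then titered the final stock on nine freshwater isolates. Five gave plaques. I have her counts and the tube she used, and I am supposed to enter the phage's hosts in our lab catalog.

A quick entry could merge two phages' hosts under one name, because three plaque passages can leave unrelated phages together. I will sequence her tube, assemble de novo, inspect every well-covered contig, and look for distinct particle sizes by electron microscopy. Should two phages appear with clearly different tails, I can pair genomes and particles provisionally, since the ratio of tape measure gene lengths should approximate the tail ratio. Genome-specific PCR on plaques would then assign the hosts. Meanwhile, I will list all five under the stock, with purity marked unconfirmed.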